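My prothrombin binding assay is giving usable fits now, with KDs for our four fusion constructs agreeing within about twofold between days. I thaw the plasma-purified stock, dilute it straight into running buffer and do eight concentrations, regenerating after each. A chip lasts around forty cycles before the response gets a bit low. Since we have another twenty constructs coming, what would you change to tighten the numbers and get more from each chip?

I'd start by cleaning up the prothrombin. Plasma preparations can carry aggregates and traces of thrombin or Xa, and those proteases can slowly clip fusion proteins. Forty cycles may just be normal regeneration wear, but check all your constructs for thrombin or Xa cleavage sites in their linkers.

Take enough of one lot for the whole panel and treat it with 20 µM each of fresh PPACK and EGR-chloromethylketone for an hour at room temperature. Gel filter into HEPES saline to remove inhibitor, aggregates and any glycerol, then freeze single-use aliquots without calcium. Spin each thawed aliquot and measure A280 (about 1.38 for 1 mg/mL), since concentration errors go straight into KD. Keep calcium identical in samples and running buffer, and from day to day.

To see what limits chip life, compare ten cycles of buffer plus regeneration with ten each of treated and untreated prothrombin, checking capacity between blocks. Loss with buffer alone implicates regeneration or an unstable ligand, so shorten or soften the pulse. For calcium-dependent binding, try 5 to 10 mM EDTA for 30 seconds. A falling baseline only with untreated prothrombin suggests proteolysis, while a rising one means material is staying bound and needs a better wash.

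The biggest saving will probably come from single-cycle kinetics, using five threefold dilutions spanning the KD and one regeneration instead of eight. Run matching blanks, keep Rmax around 30 to 50 RU, and confirm that it reproduces one of your existing KDs. If the fusions share a tag such as Fc, capturing fresh ligand each cycle is better still, as one chip could serve all twenty.

Finally, include one of your original four as a standard every day and report affinities relative to it as well. Twofold between days is already respectable, so save the extra replicates for close rankings that matter.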